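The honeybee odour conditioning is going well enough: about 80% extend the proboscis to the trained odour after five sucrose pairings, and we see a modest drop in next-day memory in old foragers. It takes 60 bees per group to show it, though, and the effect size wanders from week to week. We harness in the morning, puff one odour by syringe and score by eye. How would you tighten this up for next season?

I would switch to differential conditioning, since one odour mixes specific memory with sensitisation and responses to the puff.

1. Use rewarded and unrewarded odours, such as 1-hexanol and 1-nonanol, counterbalanced, with five trials each, ten minutes apart. Test both and a novel odour next day.
2. Standardise hunger, a likely source of your drift. Fix the evening feed and fasting time, measure sucrose responsiveness beforehand, and check the reflex after testing.
3. Replace the syringe with a timed valve delivering four-second pulses into continuous airflow, with an exhaust.
4. Run marked, known-age groups together from the same colonies, and score videos blind.
5. Model individual responses with bee and day as random effects, recording deaths by age.

Yes/no scores need large samples, so budget for 60 until a pilot shows otherwise.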